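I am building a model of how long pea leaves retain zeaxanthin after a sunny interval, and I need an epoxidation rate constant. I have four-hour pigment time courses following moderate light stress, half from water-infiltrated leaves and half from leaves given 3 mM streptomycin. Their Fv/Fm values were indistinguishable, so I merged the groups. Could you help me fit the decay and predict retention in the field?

Separate the groups first, or your model may overpredict retention. Streptomycin can slow the nuclear-encoded epoxidase while Fv/Fm stays at control values, possibly as an indirect result of blocked photosystem II repair.

Convert zeaxanthin, antheraxanthin and violaxanthin to D = 100 × (Z + 0.5A)/(V + A + Z). Fit each group to D(t) = B + (D₀ − B)exp(−kt), where B is its pre-exposure baseline and D₀ its peak. Use only the water group's k for field predictions. The drug effect is not widely established, so report both constants with confidence intervals.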